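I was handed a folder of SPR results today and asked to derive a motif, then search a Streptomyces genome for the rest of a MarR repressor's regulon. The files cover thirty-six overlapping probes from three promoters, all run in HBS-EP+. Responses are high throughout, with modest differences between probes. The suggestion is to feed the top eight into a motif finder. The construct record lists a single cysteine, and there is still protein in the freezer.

My genome search will only be as good as that ranking, and I doubt the ranking reflects sequence recognition. With a cysteine in each subunit and no reductant, dimers could have become disulfide-linked. Their mass could swamp the operator signal, leaving me to build a plausible motif from irrelevant DNA.

I can start by calculating Rmax as captured DNA response × (dimer mass/probe mass) × 0.78. Late, reference-subtracted responses far above that would suggest multimers or multiple sites, although rescaling will not recover a hidden operator.

What I really need is a rerun with pre-reduced protein and fresh 1 mM DTT in the running buffer and every dilution. I will hold everything else fixed, since adjusting salt, concentration or competitor now would muddy the test. Only one repressor supports this explanation, so I will also look for reductant-sensitive larger species by mass photometry.

If a few probes survive, I will truncate and align them for the motif. If nothing changes, I will investigate charge effects, aggregation and surface sticking. The genome search waits until then.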